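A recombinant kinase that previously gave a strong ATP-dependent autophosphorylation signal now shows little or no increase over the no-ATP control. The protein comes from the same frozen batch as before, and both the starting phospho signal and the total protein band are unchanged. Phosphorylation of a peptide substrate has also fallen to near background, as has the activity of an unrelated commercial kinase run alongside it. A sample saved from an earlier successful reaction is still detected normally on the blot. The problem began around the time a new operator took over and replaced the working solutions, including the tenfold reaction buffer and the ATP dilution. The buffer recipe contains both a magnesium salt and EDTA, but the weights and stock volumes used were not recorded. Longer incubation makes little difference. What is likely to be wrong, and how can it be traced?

The likeliest fault is too little free magnesium in the new buffer, through excess EDTA or too little magnesium salt. Two kinases failing points to a shared reagent, and the saved sample shows that detection works. EDTA binds magnesium roughly one to one, so a tenfold slip can stop the reaction. Weighing magnesium chloride hexahydrate as though it were anhydrous also halves the magnesium.

The next candidate is the ATP, which may be overdiluted, degraded or unneutralised. Wrong buffer pH is third, so check the complete reaction mix with a pH strip.

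Using the commercial kinase and peptide, test suspect and freshly made buffer against suspect and fresh ATP in all four combinations. Add a fifth reaction containing both suspect solutions plus an extra 10 to 20 mM MgCl2. Rescue by magnesium confirms a shortage, while rescue only by fresh buffer suggests wrong pH or a large EDTA excess. If failure follows the ATP, replace it. Absorbance at 259 nm checks its concentration (15,400 per molar per cm), but will not reveal hydrolysis.

If everything fails, borrow working reagents and watch the operator set up a reaction. Remake the buffer with recorded amounts, typically giving 10 mM MgCl2 and no more than 0.1 to 1 mM EDTA in the reaction, and test future batches against the old before switching.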